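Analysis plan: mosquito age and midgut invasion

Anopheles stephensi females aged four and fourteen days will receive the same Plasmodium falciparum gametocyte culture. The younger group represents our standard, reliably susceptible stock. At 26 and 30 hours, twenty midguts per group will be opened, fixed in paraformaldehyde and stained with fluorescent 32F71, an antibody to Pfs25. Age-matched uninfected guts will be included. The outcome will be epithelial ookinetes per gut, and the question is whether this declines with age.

Sheet counts will be admitted only after validation, because 32F71 fails to detect ookinetes in this preparation and uninfected guts cannot expose false zeros. As that unexplained finding rests on one protocol, we will test ours on infected young females, retaining some for day 10 oocyst counts. Acceptance requires stained ookinetes within the epithelium and blank uninfected guts. Blank sheets with numerous oocysts will be recorded as detection failure; without oocysts, the feed will be repeated. Pending acceptance, the age comparison will use fully sectioned, Giemsa-stained guts, with every serial section read.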